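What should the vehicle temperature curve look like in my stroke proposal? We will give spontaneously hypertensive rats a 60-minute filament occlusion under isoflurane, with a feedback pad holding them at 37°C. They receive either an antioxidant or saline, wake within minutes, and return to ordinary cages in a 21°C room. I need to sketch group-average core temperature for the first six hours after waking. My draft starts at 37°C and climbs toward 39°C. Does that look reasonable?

Best answer: That rising line misses a likely early drop, even with saline alone. Isoflurane dilates skin vessels and suppresses heat production, and thermoregulation can stay impaired after the gas clears. Expect individual rats to reach about 34.5°C roughly 45 minutes after waking. Draw the average slightly shallower, since their troughs won't coincide, then return it toward 37°C over a few hours. Don't count on fever, as even warmed rats of this strain may average only 37–38°C after occlusion. The dip is extrapolated from rats without stroke, so check yours with implanted loggers.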